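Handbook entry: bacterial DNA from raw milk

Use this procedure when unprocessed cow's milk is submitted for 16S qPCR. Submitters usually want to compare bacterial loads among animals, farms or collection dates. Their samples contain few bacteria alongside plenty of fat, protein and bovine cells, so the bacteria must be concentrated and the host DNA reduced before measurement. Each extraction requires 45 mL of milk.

1. **Before centrifuging, add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.** This prevents a clotted casein pellet. Briefly treating the pellet instead gives roughly a quarter to a third of the signal, even with nominally ample EDTA.
2. Centrifuge at 13,000 × g for 20 minutes at 4 °C, discard the fat, and concentrate the cells into 100 µL. Check for clots, because casein probably hinders the next digestion.
3. Add 880 µL quarter-strength Ringer's and 20 µL proteinase K (20 mg/mL) for 30 minutes at 55 °C to expose host DNA.
4. Pellet again and destroy that DNA with 10 U DNase I in 100 µL magnesium-containing buffer (37 °C, 20 minutes). Inactivate (85 °C, 10 minutes) to protect the bacterial DNA released next.
5. Use lysozyme and mutanolysin, proteinase K, beads and a column, since enzymes alone often yield little.
6. Compare Ct values with blanks, and never switch EDTA order within a project, because switching mimics changes in load.

The benefit is thinly documented, and unestablished for processed milk or without host depletion. Verify it on split samples.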